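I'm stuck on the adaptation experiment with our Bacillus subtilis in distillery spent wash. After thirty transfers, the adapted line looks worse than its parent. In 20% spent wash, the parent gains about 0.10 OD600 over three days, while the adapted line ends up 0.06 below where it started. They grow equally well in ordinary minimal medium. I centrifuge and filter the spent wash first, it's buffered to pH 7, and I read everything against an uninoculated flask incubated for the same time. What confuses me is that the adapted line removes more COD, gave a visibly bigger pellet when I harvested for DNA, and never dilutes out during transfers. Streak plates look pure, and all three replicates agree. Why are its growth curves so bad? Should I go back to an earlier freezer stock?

Keep the adapted line, because it has probably become better at removing the spent wash's color. The brown melanoidins absorb at 600 nm and survive filtration. If the cells degrade or bind them while the blank stays dark, OD can fall despite good growth. The bigger pellet, greater COD removal and survival through transfers all suggest the adaptation worked.

1. To confirm it, spin down day-three cultures of both lines and read the supernatants against water, alongside the uninoculated medium, at 600 nm and at 475 nm, the usual melanoidin wavelength. I'd expect the adapted supernatant to be palest. Check that the pH still matches, since it affects color.
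2. Redo the curves by subtracting each sample's own supernatant reading from its whole-culture reading, or by washing the cells and resuspending them in saline.
3. Look at the washed pellets. Dark ones suggest bound pigment, which inflates both OD and dry weight, so use plate counts to compare the lines.
4. If the supernatants are equally dark, look for clumps, pellicle or wall growth, since B. subtilis readily grows where OD misses it. Compare total protein from washed, whole-flask harvests in that case.

Freeze the current line now, and use the earlier stocks to find when the trait appeared. The parent's growth may be underestimated too.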